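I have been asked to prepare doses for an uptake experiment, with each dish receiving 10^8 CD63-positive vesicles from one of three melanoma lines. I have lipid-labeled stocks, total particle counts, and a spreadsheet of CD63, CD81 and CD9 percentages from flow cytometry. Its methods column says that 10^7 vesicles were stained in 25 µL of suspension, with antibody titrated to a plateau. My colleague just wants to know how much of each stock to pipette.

The volume I need is 10^8 divided by the product of particle concentration and CD63-positive fraction, so everything hangs on that fraction. Staining this many vesicles in 25 µL can give about a quarter of the CD63 percentage seen in 100 µL. I could be overdosing fourfold, and perhaps unequally between lines. The plateau does not reassure me, since doubling antibody can fail to fix this. Nor do sensible CD81 and CD9 values, which can be indifferent to volume.

I will remeasure first. My starting tubes get 10^7 vesicles with CD63 antibody at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL, or CD9 at 2.5 µg/mL in 25 µL. Concentration times volume makes that 1,000, 125 and 62.5 ng. They mix in darkness for 45 minutes at room temperature.

Around those tubes I will build the comparison that really matters, for each antibody and line: both volumes, 2.5–20 µg/mL, and 2.5 × 10^6 to 10^7 vesicles. Every dose needs its own isotype because background may rise. I want the cheapest setting where I cannot push the percentage higher by adding volume, adding antibody or cutting input. I will not judge by brightness, which can stay constant regardless. If antibody runs short, I can shrink input and volume together once I have shown that this matches the big reaction.

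I will wash on a 300 kDa filter. My fallback is 4% paraformaldehyde for 30 minutes after staining, then 500 × g for 20 minutes, with counts on either side to prove that such a gentle spin recovers the vesicles. Fixing first could lower CD63 and raise CD9.

At the instrument I need a fluorescence trigger, fewer than 5% aborts, counts proportional to dilution, positives that dissolve in detergent, and nearly empty antibody-only tubes.

Only then will I calculate doses. The starting recipe comes from a single line and one antibody per marker, and longer or larger incubations are untested. I will tell my colleague that the fractions may still be underestimates, so the dishes could receive somewhat more than intended.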